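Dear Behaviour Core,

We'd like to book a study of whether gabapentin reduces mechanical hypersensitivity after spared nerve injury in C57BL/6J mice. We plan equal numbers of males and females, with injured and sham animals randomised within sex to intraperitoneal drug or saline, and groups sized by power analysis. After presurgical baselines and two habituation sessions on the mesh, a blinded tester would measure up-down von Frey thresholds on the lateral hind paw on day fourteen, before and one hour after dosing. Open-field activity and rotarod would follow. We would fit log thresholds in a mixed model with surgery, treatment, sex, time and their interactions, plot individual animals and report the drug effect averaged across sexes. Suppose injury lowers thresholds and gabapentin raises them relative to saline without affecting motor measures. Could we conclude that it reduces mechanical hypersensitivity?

Thank you for setting out the study. Because a von Frey threshold depends on a movement, the likeliest route to a wrong conclusion is that gabapentin makes mice too drowsy or unsteady to withdraw. Your motor tests could miss this if the drug had worn off before they began. However, gabapentin's effects in mice last roughly a few hours, so tests following the one-hour measurement should still fall within its active period. Open field and rotarod assess complementary aspects of impairment, and the treated shams offer a further check for general suppression of withdrawal at the time of testing.

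We also considered whether you might be probing denervated skin, where numbness would confuse the result. In the standard operation, the tibial and common peroneal branches are cut and the sural branch is spared, so the lateral paw is the correct territory. Hypersensitivity should be well established by day fourteen, and your baselines and shams will show whether it is.

Repeated testing, handling and injection stress can all shift thresholds, but the saline animals share those experiences, and the predose measurement accounts for starting differences. Sham thresholds may sit near the top of the filament range, which could hide a drug effect in uninjured animals. That would weaken a claim that gabapentin acts only after injury, but your conclusion rests on drug versus saline in injured mice. Likewise, averaging across sexes gives a meaningful result with balanced groups, and your model and individual plots should expose a marked difference between them.

We would go ahead as planned. Given the results you describe, you could conclude that gabapentin acutely reduces mechanical hypersensitivity, measured as paw withdrawal, at the tested dose fourteen days after injury and averaged across sexes. We are confident in that reading, and consider the remaining risk that undetected sedation explains the effect to be low.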